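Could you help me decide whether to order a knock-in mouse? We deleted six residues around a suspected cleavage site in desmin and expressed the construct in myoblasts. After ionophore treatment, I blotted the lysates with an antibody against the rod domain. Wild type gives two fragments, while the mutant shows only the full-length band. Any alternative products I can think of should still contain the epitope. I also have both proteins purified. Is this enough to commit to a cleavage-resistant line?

Fragments can blot faintly or invisibly while carrying the complete epitope, so your mutant might still be cut. This is thinly documented, but you can check it before ordering.

Digest both purified proteins with tenfold protease steps, then compare Coomassie staining with blotting of identical samples. Identify stained products by mass spectrometry. Next, spike known amounts of digest into already denatured myoblast lysate. Trust a fragment's absence only if you can detect that particular fragment at a level that would matter biologically. Strong wild-type bands cannot establish this. For poorly detected products, switch antibodies or use targeted mass spectrometry.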